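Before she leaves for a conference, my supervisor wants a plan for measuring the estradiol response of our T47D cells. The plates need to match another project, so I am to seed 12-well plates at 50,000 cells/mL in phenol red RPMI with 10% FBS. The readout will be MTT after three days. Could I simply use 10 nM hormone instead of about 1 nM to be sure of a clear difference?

A bigger dose will not buy me that difference. T47D cells left in their medium release something that pushes baseline growth up and cuts the extra response to estradiol, and neither raising the dose nor re-dosing helps while that medium stays on. If I got a flat plate, I might wrongly decide that the serum's estrogen left no room for a response.

What I need is a complete change of medium and treatment every day. That increases the response at 50,000 cells/mL too, so I can keep the required density. I should expect slower growth in the vehicle wells, and must change them just as often as the treated ones. Since MTT reports metabolism, I also want duplicate wells for counting.

The plan I will send her is to seed, wait one day, and give fresh medium with 1.1 nM estradiol or vehicle at 0, 24 and 48 hours. At 72 hours I will read MTT, count the duplicates, and normalize each readout to its daily changed vehicle wells.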